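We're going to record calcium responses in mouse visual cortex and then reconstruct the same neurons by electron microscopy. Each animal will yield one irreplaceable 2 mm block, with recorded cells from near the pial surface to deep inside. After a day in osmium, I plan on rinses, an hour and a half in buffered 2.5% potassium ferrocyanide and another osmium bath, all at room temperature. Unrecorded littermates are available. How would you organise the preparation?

Decide the ferrocyanide duration before committing a recorded block. Your hour and a half can leave contrast varying with depth, while 17–22 hours with subsequent osmium can make it uniform. This bath also washes osmium out, surface first, and can destroy tissue if greatly prolonged, so avoid scaling it blindly by thickness squared.

Use an entire protocol validated for 2 mm brain. If you must adapt yours, fully process size-matched littermate blocks, varying only ferrocyanide time across 1.5–24 hours. Inspect borders and centres by electron microscopy, then give the recorded blocks a duration that leaves clear membranes in both.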